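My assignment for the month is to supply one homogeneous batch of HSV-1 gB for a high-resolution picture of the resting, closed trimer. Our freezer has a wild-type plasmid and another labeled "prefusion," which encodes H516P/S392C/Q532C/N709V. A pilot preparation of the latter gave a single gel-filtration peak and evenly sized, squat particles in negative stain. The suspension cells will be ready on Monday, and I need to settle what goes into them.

Squat particles tell me only that the protein is not postfusion. The closed trimer also has straight central helices, so breaking them with H516P pushes gB into the kinked, primed state. Simply reverting the proline is not a sound fix, because Q532C lies farther down the helix, where the loop carrying residue 392 travels during opening.

I need a cross-link between positions that touch when the trimer is closed and separate when it opens. I will therefore put only S392C/A527C into wild-type residues 31–904, behind a signal peptide and an N-terminal tag. That retains the tethering helix and the membrane-proximal region. Extraction will be in DDM/CHS at pH 8.

Monday's cells can take the wild type, which should already be around 80% closed. I need it anyway, since the disulfide distorts the 392 loop.

For both preparations, I will split the prefusion-like particles into 3D classes and tally them. Tight, straight helices under a sealed apex mean closed, while bent tips and a cracked top mean primed. This design has not been widely tested, so I will call the batch homogeneous only after that tally.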